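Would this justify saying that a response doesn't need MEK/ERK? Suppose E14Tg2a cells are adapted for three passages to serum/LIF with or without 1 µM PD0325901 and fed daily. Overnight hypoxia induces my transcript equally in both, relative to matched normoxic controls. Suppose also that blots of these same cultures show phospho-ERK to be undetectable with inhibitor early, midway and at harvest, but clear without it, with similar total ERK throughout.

People usually infer independence from survival in an inhibitor-containing medium, which fails if ERK recovers during the assay. That happens in serum-free 2i/LIF, where CHIR99021 raises phospho-ERK and the signal resurfaces after about eight hours. Your design uses PD0325901 alone. Outcomes vary enough between labs that this still needs checking, but your blots would supply exactly that check, in the relevant cultures and across the whole assay. Given those results, go ahead and report that the induction does not require MEK/ERK.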